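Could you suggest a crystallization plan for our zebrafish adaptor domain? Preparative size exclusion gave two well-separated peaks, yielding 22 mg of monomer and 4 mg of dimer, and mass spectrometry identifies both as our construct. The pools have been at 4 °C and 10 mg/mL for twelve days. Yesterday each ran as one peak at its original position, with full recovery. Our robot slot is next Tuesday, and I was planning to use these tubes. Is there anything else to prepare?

Your tubes should be fine to use as planned.

With two resolved peaks, I first ask whether the forms slowly turn into each other. When they do, a small dimer population can grow substantially over a few days in the cold, and isolated pools drift back into mixtures. It then pays to age some protein and run the column immediately before making drops, since crystals may come from only one freshly isolated form.

Yesterday's runs settle that question. After twelve days at working concentration, your monomer has made no detectable dimer and your dimer has released no monomer. Further waiting won't supply more dimer, and a last-minute preparative column would only cost you material. Treat them as two ordinary, stable samples.

1. Keep the pools in their own tubes at 4 °C until Tuesday. Flash-freeze whatever you won't need soon in small aliquots, after confirming that a test aliquot thaws cleanly.
2. On the day, spin both samples for ten minutes at top speed in a chilled microcentrifuge and remeasure their concentrations.
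3. Set the same sparse-matrix screens for each at 10 mg/mL and the same temperature. At 200 nL of protein per drop, a 96-condition plate takes about 0.2 mg plus dead volume, so you have enough dimer for several plates and follow-up work.
4. Label each plate with its pool. Inspect it after setup, on days one, three and seven, and then weekly. Hold on to the plates for a few months.
5. If nearly all the drops stay clear, raise the protein concentration. If most precipitate heavily straight away, try halving it.
6. Optimize hits by varying pH and precipitant, using the pool that produced them. Confirm by diffraction that the crystals are protein.

You don't need to book any more column time before your slot.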